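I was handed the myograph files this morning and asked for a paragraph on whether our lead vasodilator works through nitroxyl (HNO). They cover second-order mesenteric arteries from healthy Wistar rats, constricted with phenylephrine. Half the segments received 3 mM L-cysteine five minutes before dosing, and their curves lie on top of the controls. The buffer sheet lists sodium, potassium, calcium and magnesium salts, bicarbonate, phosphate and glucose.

My first impulse is to write "not HNO", but would this bath have detected it? I see no chelator on that sheet. Without one, cysteine can leave even Angeli's salt, a known HNO donor, practically unaffected in these arteries. The high concentration and brief incubation don't protect me. Copper oxidising HNO to nitric oxide is the suspected reason, though it is unproven.

So today's paragraph will say "inconclusive" and give the buffer composition. Then I need new curves with 26 µM EDTA present throughout, since EDTA restores the inhibition. I'll run our lead and Angeli's salt side by side, each with and without the same cysteine pretreatment. I can't borrow a control from our diabetic animals, because their vessels can show inhibition in a buffer where healthy ones don't.

I'll subtract the cysteine pEC50 from the control pEC50 and also compare maxima, with confidence intervals for both. A fall in either counts. If both agents are inhibited, HNO is supported, though not proved. If only Angeli's salt is, extracellular HNO looks unlikely. If neither is, my assay still isn't working.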